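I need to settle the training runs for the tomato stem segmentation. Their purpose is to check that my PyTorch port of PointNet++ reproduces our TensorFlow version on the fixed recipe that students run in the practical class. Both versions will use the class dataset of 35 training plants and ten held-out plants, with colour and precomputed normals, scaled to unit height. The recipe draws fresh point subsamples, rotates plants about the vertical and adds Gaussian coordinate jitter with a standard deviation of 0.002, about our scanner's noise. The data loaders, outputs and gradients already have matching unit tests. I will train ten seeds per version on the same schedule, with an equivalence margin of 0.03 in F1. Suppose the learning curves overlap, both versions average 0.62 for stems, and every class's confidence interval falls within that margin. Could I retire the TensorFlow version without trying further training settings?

A stem F1 of 0.62 leaves plenty of room for improvement, so it matters whether a modest score could make two different implementations look alike. If both networks had collapsed to predicting leaf everywhere, their agreement would tell me little. At 0.62, however, they are finding a substantial share of a thin, difficult class, and the score is far from both floor and ceiling. A faulty port would have room to show itself.

Could the recipe be erasing the detail on which the versions might differ? Jitter of 0.002 at unit height is two millimetres on a plant a metre tall, and is about what the scanner already adds, so I have little reason to think it destroys the stems. Rotation about the vertical preserves the direction of growth. The normals must rotate with the points, but the matching loader tests indicate that both versions treat them alike. Any shared weakness there would belong to the recipe I am trying to reproduce.

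Unit tests can miss differences that accumulate during training, such as optimiser defaults or the opposite conventions the two frameworks use for batch normalisation momentum. The full runs address those. A difference that mattered should separate the learning curves or the held-out scores, and neither has happened. Nor am I mistaking noisy results for agreement, because large variation among the ten seeds would widen the intervals, whereas every class's interval fits inside the 0.03 margin I chose beforehand.

Ten held-out plants would be thin support for a claim about tomatoes in general, and one schedule cannot establish equivalence at every learning rate. But the students will use these very plants and this very schedule. Further settings would spend time and computation on conditions that the practical never meets, while leaving me with two codebases to maintain.

Given those results, I would be confident that the port reproduces the original for the class. I would retire the TensorFlow version without trying further settings.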